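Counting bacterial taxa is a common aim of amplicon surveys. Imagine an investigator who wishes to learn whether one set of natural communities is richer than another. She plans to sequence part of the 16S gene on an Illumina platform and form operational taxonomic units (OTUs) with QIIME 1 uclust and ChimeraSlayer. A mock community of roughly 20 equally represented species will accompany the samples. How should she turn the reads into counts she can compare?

The number of OTUs in an Illumina 16S mock depends strongly on the software that builds them. Uclust with ChimeraSlayer can turn 20 species into many hundreds of OTUs, and upwards of a hundred can survive mild filtering. This happens with both V4 and V4-V5 amplicons, and with de novo, reference-based or combined clustering.

Raising the abundance cutoff until the count matches seems a natural correction. Yet a rule as severe as demanding 0.25% in one or more samples can delete true mock members. Relative to removing singletons, it makes richness more repeatable between runs, but can cut faecal richness by about half. How much of that loss represents real organisms remains unsettled, so the investigator needs to examine what a filter takes from her own samples.

A practical opening filter, though not a demonstrated optimum, removes OTUs with only one or two reads and then those contributing less than 0.005% of the entire dataset. She should next locate every expected species, as equal amounts of DNA can yield very unequal numbers of reads.

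The decisive step follows. If the mock is still several-fold too rich, she should inspect the additional OTUs for chimeras and contamination and replace the pipeline. UPARSE, denoisers, and mothur keeping only sequences with four or more reads ordinarily bring the spurious count down to about a dozen or less.

Only then is the cutoff worth refining. With group identities concealed, she compares values above and below 0.005% on the mock and on replicate libraries of a few natural samples. A value is too high if it removes mock members, or recurring sequences that are neither chimeras, contaminants nor erroneous copies of abundant sequences. It is reasonable if it removes mainly sporadic sequences and the conclusions hold at the other values. In either case, group differences must persist after rarefying to a common depth.

She should base her comparison on mildly filtered counts unless the natural samples, too, support a stricter cutoff.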